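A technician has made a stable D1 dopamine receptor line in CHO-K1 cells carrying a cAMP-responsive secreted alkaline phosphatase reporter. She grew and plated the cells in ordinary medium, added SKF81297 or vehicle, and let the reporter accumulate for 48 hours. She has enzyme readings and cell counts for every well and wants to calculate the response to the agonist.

Start with what builds up in a well. Let B be the reporter produced per cell without ligand, and let f describe the extra output caused by ligand. With added agonist a and cell-derived dopamine d, the readings are:

Vehicle = B + f(0, d)

Treated = B + f(a, d)

Their difference is f(a, d) − f(0, d). Because the response has a ceiling, a large d leaves little for the agonist to add. That is the concern in D1-expressing PC12-derived cells, which release dopamine. They are therefore grown with an antagonist, washed, and assayed under reserpine to bring d close to zero.

Her host is CHO-K1, an ovary-derived line that does not make and store dopamine. Thus d is already zero, and since f(0, 0) = 0:

Treated − Vehicle = f(a, 0)

This is the quantity she wants. Any ligand-independent receptor activity is included in B. She should divide each reading by its cell count, subtract the vehicle mean from the treated mean, and report the difference with its uncertainty across replicates. Ordinary culture was appropriate, and she needs neither haloperidol nor reserpine.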